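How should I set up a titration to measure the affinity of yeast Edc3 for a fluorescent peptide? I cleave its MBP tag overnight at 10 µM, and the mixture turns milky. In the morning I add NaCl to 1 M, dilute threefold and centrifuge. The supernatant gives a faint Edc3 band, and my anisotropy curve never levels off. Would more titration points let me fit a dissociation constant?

**Best answer:** Recover your protein first, because you are probably pelleting it. Edc3 condenses below 1 µM and resists salt and glycerol, so your treatment leaves droplets intact. Cleave fresh aliquots and, within an hour of clouding, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM at equal protein concentration. Overnight droplets need more. Choose the lowest dose giving nearly equal spun and unspun gel bands. Titrate that day using the measured soluble concentration, and compare two arginine levels that maintain solubility, since arginine may weaken binding too.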